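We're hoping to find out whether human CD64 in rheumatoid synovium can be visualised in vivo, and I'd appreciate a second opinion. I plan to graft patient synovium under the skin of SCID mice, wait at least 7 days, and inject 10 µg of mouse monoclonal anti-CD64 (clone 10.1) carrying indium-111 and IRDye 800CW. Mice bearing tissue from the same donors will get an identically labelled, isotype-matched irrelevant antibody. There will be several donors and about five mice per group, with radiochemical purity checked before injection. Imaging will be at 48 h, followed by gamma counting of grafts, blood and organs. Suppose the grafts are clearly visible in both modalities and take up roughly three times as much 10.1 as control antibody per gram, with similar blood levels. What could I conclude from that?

Host macrophages will enter the grafts, so I would first ask whether 10.1 could be binding mouse CD64. To explain a threefold difference, that binding would have to supply about two thirds of the signal. Clone 10.1 is a mouse antibody raised against the human receptor, making strong recognition of the mouse's own protein unlikely. Widespread host binding should also pull tracer into liver and spleen and lower blood levels, whereas yours are similar.

The Fc region and labels are not entirely inert either. Fc receptors can capture antibody, particularly in immunoglobulin-poor SCID mice, while dye and chelator can increase stickiness and clearance. However, 10.1 is an IgG1, which binds CD64 weakly through its Fc, and your identically labelled control shares these effects, along with passive leakage into the graft. Comparable dye loading and similar blood levels leave little room for a threefold artefact.

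You could conclude that the tracer specifically visualises human CD64 in grafted rheumatoid synovium in vivo, with roughly two thirds of its uptake attributable to antigen recognition. Human CD64 staining of graft sections would be useful confirmation. Contrast in patients remains a separate question, since they have CD64 on circulating monocytes and other tissue macrophages.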